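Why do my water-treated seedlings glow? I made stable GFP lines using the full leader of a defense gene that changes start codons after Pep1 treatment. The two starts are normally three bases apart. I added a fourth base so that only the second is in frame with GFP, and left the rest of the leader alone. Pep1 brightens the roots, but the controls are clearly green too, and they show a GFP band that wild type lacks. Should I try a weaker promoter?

A weaker promoter would probably dim the induced signal along with the background. The likely cause is that some resting ribosomes miss the first start and initiate at GFP. Your extra base only diverts those that do use the first start.

Rebuild the junction with two changes at once. Replace the bases just before the first start with a strong plant Kozak context, rich in adenine and with a purine at −3. Also insert a 15-nucleotide spacer between the starts, for which five histidine codons will serve. With your existing four bases, that makes 19 and preserves the frameshift. Do both, because context or spacing alone can leave a glow. Keep the full leader, and make sure you have introduced neither another start nor a stop in the first start's frame before GFP.

You need not assume that this will cost you the Pep1 response, as elicited bypass can persist at a strong start. However, the recipe is based on a single leader, so repeat your blot on both treatments. If background remains, adjust the spacer three bases at a time.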